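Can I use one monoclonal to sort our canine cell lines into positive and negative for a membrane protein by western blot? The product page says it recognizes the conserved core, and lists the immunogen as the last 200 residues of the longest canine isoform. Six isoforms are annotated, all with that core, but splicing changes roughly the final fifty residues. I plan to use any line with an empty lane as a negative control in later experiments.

An empty lane might hide an expressed isoform, because your immunogen includes the variable ending. This happens with a monoclonal against fly Mmp1 and is a risk for yours. Equally, don't assume that only the longest isoform is visible.

Collapse the six names into distinct protein sequences and align each with all 200 residues. Complete matches should be detected. Partial matches could go either way, so express them individually with tags and probe for tag and protein together. If one is missed, choose your negative lines with an antibody raised entirely against shared sequence.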